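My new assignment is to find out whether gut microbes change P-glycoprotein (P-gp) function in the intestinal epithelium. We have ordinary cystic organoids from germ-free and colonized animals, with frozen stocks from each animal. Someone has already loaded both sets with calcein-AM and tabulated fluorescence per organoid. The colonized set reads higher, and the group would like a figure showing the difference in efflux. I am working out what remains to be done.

The groups differ in microbial history, and the dye needs an enzyme to make it fluoresce. Colonization can strongly induce carboxylesterases as well as P-gp, so a higher reading is compatible with more pumping. These cysts also export into their own lumen, within the measured area. The table cannot tell me which group has more efflux.

Would an inhibitor control rescue it? In a simple model with hydrolysis h, pumping p and passive escape d, brightness follows h/(h + p + d). The inhibited-to-vehicle ratio is 1 + p/(h + d). Faster hydrolysis still resembles weaker pumping unless h is far below d, which I cannot assume.

First, I will measure esterase and P-gp expression in the cultures, since differences in tissue may fade with passage. The esterase explanation is plausible but unproven, so I also want initial calcein-AM hydrolysis rates in lysates per unit protein. Those will flag confounding, but I must not just divide fluorescence by them.

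Next, I will stain for P-gp and an apical marker, grow monolayers on permeable inserts, and verify the barrier in both groups.

Then comes the change that matters most. I will switch to rhodamine 123, which needs no activation, and follow transport in both directions, with and without tariquidar. Permeability is the linear transport rate divided by membrane area and starting donor concentration. Basolateral-to-apical permeability over apical-to-basolateral permeability gives the efflux ratio, which tariquidar should push toward one.

Finally, I will compare inhibitor-sensitive efflux, keeping each animal's cultures separate, and investigate any disagreement with apical P-gp abundance.

If I am restricted to intact organoids, I will measure inhibitor-sensitive rhodamine 123 accumulation in the lumen relative to the epithelium. For now, my legend can say only that the colonized set was brighter and that the assay cannot distinguish hydrolysis from efflux.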